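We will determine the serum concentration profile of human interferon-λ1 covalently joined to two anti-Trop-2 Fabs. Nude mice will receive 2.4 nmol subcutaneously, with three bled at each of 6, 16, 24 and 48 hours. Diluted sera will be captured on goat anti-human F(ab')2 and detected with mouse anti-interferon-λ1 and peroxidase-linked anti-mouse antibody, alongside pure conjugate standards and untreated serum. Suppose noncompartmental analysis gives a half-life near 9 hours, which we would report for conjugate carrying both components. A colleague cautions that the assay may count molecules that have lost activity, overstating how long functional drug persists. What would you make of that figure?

The obvious reading is that conjugate carrying both components disappears from serum with a half-life of about 9 hours. The assay suits that claim. A molecule must have a Fab to be captured and interferon-λ1 to be detected, so free Fab and released interferon give no signal. Pure conjugate supplies the appropriate calibration, and untreated serum reveals background, including any from the anti-mouse reagent reacting with the animals' own immunoglobulin.

The colleague is right that antibody binding does not measure signalling. To make the figure seriously misleading about function, though, the interferon would have to lose activity within hours while remaining attached to the Fab, recognizable to the detection antibody and in circulation. As a rough illustration, silent inactivation with a 48-hour half-life would shorten the functional half-life only from 9 hours to about 7.5. Halving it would require inactivation as fast as the measured disappearance itself.

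Nothing described suggests such instability. Deamidation and oxidation of folded proteins under physiological conditions generally take days or longer, and most of this material is gone within a day. Cleavage between the components removes the signal, and gross unfolding tends to hasten clearance. Moreover, the proposed statement concerns how long the two components circulate together, which would remain true even if some molecules lost potency. A cell-based assay of the sera would be appropriate for a separate claim about bioactivity, but this one does not depend on it.

The straightforward reading holds. Report an apparent half-life of approximately 9 hours after subcutaneous dosing for conjugate containing both Fab and interferon-λ1, measured by sandwich immunoassay in three mice at each of four time points.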